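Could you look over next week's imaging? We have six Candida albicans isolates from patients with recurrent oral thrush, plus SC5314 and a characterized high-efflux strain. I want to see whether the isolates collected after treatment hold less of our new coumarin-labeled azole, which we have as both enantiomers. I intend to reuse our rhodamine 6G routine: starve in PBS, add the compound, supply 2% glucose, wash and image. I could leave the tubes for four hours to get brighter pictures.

Change the loading medium to YPAD before anything else. Rhodamine fills starved cells, but a coumarin azole can leave susceptible and high-efflux cells equally dark in PBS, and glucose does not rescue it. All your isolates could look resistant. Visible accumulation probably requires growth, when cells need the ergosterol pathway that the drug targets.

1. Dilute each overnight culture, including both references, 1:50 into YPAD. Shake for two hours at 30 °C.
2. Add probe straight to the cultures, initially at 1 µM for two hours. Save PBS for the final washes and mounting.
3. Keep the lowest concentration that clearly labels SC5314. A tenfold higher dose stains sooner, but expect saturation by two hours.
4. Replace the four-hour incubation with a pilot time course of both enantiomers. The probe is an antifungal, and the potent form can drive up its own uptake after roughly two and a half hours, probably by making membranes leaky. Compare isolates before its curve pulls away from the weaker form's. Use the weaker form for localization past two hours.
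5. Hold the microscope settings constant. For each image, subtract mean background from mean cell intensity, then average over independent experiments.
6. Accept a dark isolate only when SC5314 is labeled in that same run, usually in the endoplasmic reticulum.
7. Test pumping separately with your existing routine: starve in PBS, load rhodamine, add glucose and follow the fading.
8. Determine minimum inhibitory concentrations, because brightness does not reliably predict susceptibility. Keep comparisons within C. albicans, as other species differ in baseline uptake and localization.

The evidence for the medium effect is narrow and qualitative, and both mechanisms are inferred. You can check your own compound by loading the two references in PBS, PBS with 2% glucose, and YPAD. Darkness in buffer would still leave room for uptake too slight to image.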